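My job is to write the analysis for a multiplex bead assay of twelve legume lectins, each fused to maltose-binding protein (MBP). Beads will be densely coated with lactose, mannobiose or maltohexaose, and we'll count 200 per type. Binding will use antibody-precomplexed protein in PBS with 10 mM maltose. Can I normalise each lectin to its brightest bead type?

Counting noise comes to mind first, but 200 beads should give steady medians. What matters more is that a weaker ligand in solution is supposed to hold off a stronger one crowded onto a support. Filling a site in free solution doesn't ensure that it stays off such a surface, where linked proteins probably gain extra grip.

On printed arrays, 10 mM maltose can leave MBP bound to maltodextrins, despite being roughly 10,000 times its Kd. I suspect that my maltohexaose beads will do likewise. If they come out brightest, I'll be dividing by tag signal, and real ligands will look secondary.

Before fixing the denominator, I'll request MBP alone, matched for molarity and detection, with no sugar, with maltose and with maltotriose, which binds about six times more tightly. The array recipe is 10 mM maltotriose during binding and 1 mM in each wash. If it transfers, the tag's maltohexaose signal should drop to background, and I'll normalise only data collected in that buffer.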